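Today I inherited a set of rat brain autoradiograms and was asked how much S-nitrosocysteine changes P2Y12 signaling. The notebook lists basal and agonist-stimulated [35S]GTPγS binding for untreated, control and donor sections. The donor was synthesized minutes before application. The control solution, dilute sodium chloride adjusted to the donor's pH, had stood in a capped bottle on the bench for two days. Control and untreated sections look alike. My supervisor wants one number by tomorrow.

A two-day-old control would worry me if it had started out as S-nitrosocysteine, because the decayed mixture can nearly eliminate receptor responses and ruin the baseline. This bottle held only salt solution. There was never any donor in it to decompose, and the actual donor was fresh, so I can use the usual calculation. I will take 100 × (donor agonist − donor basal) / (untreated agonist − untreated basal) for each animal and hand over the mean with its uncertainty. No extra run on aged stock is needed.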